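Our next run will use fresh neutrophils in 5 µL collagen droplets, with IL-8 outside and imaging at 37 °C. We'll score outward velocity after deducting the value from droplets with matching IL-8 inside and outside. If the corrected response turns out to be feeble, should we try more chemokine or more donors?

First question the number you're deducting, since it comes from stimulated cells. Any share of the real effect present in a control is lost from the answer. Injected vancomycin, intended to spare rats' gut bacteria, lowers their metabolites much as oral dosing does, possibly via bile, and so understates the microbial effect.

Your matched droplets may similarly contain some chemotaxis. Neutrophils can drift outward in them, perhaps because collagen adsorbs IL-8. A sound response would look feeble, and extra donors wouldn't remove that bias.

Keep the dose and change the comparison. Add IL-8-free droplets, verify near-zero outward velocity, and deduct that instead. Add droplets with IL-8 inside only, which should draw cells inward. Matched droplets aren't reliably gradient-free, so use them for speed and report their drift separately.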